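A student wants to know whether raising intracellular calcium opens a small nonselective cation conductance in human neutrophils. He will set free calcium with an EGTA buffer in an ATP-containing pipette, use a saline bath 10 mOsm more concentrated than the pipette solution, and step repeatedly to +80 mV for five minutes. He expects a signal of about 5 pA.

1. What should he change before anything else?

He should record in gluconate with 100 µM NPPB in the bath, after establishing that NPPB leaves his cation current intact. Gluconate should replace the external chloride and most of the internal chloride, with pipette ionic strength kept at 154 mM. As planned, a "swelling-activated" anion current will grow after break-in despite the stronger bath, reaching several times the size of his signal.

2. Why is gluconate alone insufficient?

The anion channel is about one-sixth as permeable to gluconate as to chloride. A large cation current would dwarf the remainder, but 5 pA will not. Diluting the pipette salts makes matters worse, since one-third ionic strength gives roughly fourfold more current. NPPB is a demonstrated inhibitor in chloride, and hands-on experience is the basis for extending it to gluconate.

3. Would perforated patch serve him better?

Amphotericin perforation leaves the anion current essentially absent, so it suits stimuli applied from outside. His calcium buffer cannot cross the pores, however. He should therefore keep conventional access and use gluconate with NPPB.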